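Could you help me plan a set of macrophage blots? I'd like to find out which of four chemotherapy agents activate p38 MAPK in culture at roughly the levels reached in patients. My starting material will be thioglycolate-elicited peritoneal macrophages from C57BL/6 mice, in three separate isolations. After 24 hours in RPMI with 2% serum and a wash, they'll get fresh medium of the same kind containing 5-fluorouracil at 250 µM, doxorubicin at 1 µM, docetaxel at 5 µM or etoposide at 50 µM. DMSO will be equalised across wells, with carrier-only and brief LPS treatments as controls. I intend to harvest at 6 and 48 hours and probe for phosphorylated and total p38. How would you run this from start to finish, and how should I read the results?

Run it as planned, and score each drug by its phospho-p38 to total p38 ratio against carrier at the same harvest.

The doses are reasonable for a screen near patient peaks. Could 5 µM docetaxel be too low to reveal activation? That is unlikely to mislead you. Plasma peaks are roughly a few micromolar, mostly protein-bound, so cells in 2% serum should see at least as much free drug, and for longer. It also far exceeds the nanomolar levels that affect microtubules. A response requiring more would fall outside your question.

Collect cells about four days after thioglycolate and plate roughly two million per six-well dish well. After the 24-hour rest and wash, add treatments, with every condition represented in each isolation. Give LPS at about 100 ng/mL for the last 15–30 minutes before each harvest. Record viability, ideally in parallel wells.

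Rinse with cold PBS and lyse on ice with protease and phosphatase inhibitors. Load about 20 µg per lane, keeping treatments and their controls on one gel. Transfer, block in BSA, and probe for phospho-p38 (Thr180/Tyr182), then total p38, using unsaturated exposures. Analyse log ratios with isolation as the matched replicate (n = 3), correcting for multiple comparisons against carrier.

First confirm that LPS gave a clear increase. A drug that raises the ratio consistently across isolations activates p38 under these conditions. A rise only at 6 hours suggests a transient response. A rise only at 48 hours suggests delayed stress, which may be secondary to dying cells if viability has fallen, and reflects longer exposure than patients get at peak levels. A flat result with a working LPS control, including for docetaxel, means no detectable activation at that clinically relevant concentration at either sampled time.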